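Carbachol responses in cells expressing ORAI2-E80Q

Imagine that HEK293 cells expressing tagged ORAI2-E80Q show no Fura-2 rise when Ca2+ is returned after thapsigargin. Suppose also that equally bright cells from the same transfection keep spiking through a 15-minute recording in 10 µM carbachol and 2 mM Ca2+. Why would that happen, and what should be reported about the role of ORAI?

This is known behaviour. ORAI pore mutants essentially eliminate the HEK293 add-back while only partly suppressing oscillations. The spikes still need ORAI, because they run down when all three isoforms are deleted. Other cells can differ: ORAI1-E106Q largely halts carbachol oscillations in HSG salivary cells.

The most plausible cause is store-operated influx too faint for Fura-2. A store-independent ORAI pathway opened by the agonist is also possible.

Repeat the carbachol recording with control cells and confirmed expressers, each with and without 5 µM Gd3+. This reveals leftover entry by either pathway, without identifying which. An ORAI1/2/3 triple knockout is another zero-entry reference. Both give rundown, though their merits against other checks are untested. Do not use an ORAI1 single knockout, which retains two isoforms, or 1 mM Gd3+, which traps Ca2+ in the cell and sustains spiking.

Verify that all groups fire a first spike and that Gd3+ runs the controls down, and repair the assay if not. Reserve "complete block" for mutants that fade like those controls with no extra effect of Gd3+. If Gd3+ thins their late spikes, report partial block.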